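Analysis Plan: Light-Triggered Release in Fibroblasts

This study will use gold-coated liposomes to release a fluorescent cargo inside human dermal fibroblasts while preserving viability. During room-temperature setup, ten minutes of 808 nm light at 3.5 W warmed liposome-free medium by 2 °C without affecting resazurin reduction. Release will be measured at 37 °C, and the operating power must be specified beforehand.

The customary justification would be to calculate thermal dose at 39 °C, find it trivial and retain 3.5 W. We will not rely on this, because bulk readings may underestimate heating at the cell layer. Tolerable power may be three- to fivefold lower at physiological temperature, so 3.5 W is presumed damaging. Evidence for that range is narrow and may not transfer to fibroblasts.

Liposome-free cultures will therefore receive 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W at 37 °C, with the final plate, volume, heater and duration. Irradiance and initial temperature will be logged.

Viability is defined as blank-corrected resazurin signal at 24 hours divided by that of equally warmed sham wells. Cell counts and death staining will corroborate it. The operating power must lie below the first decline and preserve 90% viability in three independent experiments. A nonsignificant loss will not suffice.

Release will then be assessed at a separately verified nontoxic liposome dose, after washing, against untreated, light-only and liposome-only controls.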